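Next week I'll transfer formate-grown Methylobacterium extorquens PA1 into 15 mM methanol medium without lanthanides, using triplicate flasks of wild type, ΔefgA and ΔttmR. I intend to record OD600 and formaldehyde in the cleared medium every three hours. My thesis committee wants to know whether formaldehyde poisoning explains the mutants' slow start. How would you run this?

Most people would compare the cleared media first, and would diagnose poisoning in both mutants. Both reach several times the wild-type level there, but only ΔefgA doubles its internal peak and loses viability. ΔttmR stays normal on both counts, so you need to measure the cells themselves.

Start all three strains at an OD600 of 0.2. At each time point through the lag, plate dilutions and pellet 5 mL at 16,000 × g, assaying the supernatant separately. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Bead-beat five times for 1 minute, icing for 2 minutes after each, and spin out debris.

Incubate 50 µL lysate with 50 µL of 34 mM Purpald for 20 minutes, add 33 mM periodate, and read at 550 nm against matching standards. Multiply lysate concentration by resuspension volume and divide by total cell volume. Spike one lysate for recovery, and estimate carryover as leftover medium volume times external concentration.

Argue for toxicity only where internal formaldehyde exceeds wild type and colony counts fall.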